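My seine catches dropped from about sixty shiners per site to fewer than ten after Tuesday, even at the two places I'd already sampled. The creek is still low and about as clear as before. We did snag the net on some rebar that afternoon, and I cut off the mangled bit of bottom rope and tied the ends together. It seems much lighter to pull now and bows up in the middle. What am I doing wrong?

Your repair is almost certainly the problem. Cutting out that piece shortened the lead line and probably removed some weights, so the bottom now pulls tight and lifts off the bed, letting shiners escape underneath. That explains both the light pull and the bowing.

Untie the knot and splice in enough rope to restore the original length, using the float line as a guide. Lace the mesh back on with twine, patch any tears, and replace the missing weight, matching the spacing on the undamaged part. Crimp-on sinkers or a length of light chain held with zip ties will do.

To check it, stretch the net out on the bank and look for holes, then have someone watch a haul through clear shallows. The lead line should touch bottom all the way across. If it still lifts, add weight, slow down, and keep the poles closer together with their bottom ends on the bed and slightly ahead of the tops.

Then return to one of your two earlier sites. A catch near sixty confirms the fix. If it stays low, try a borrowed seine of the same size and mesh before concluding that the fish have moved. Flag every sample taken since the snag and redo those sites, since their counts aren't comparable with the earlier ones.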